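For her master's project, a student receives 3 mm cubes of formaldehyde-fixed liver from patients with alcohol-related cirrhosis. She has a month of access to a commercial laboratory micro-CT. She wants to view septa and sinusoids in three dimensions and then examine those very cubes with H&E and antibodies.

What should she try first?

She should pilot unstained paraffin with narrow cores, long scans, drift correction and phase retrieval, which can show cells. Results vary by laboratory, particularly for liver, so she must check against matching stained sections.

What if contrast stays poor?

She should freeze-dry fixed, unstained cubes, since tissue stands out better against air than wax. After scanning, rehydration and paraffin embedding permit H&E and immunostaining.

What does drying cost?

Cubes may shrink to 2 mm, about 30% by volume, with architecture largely preserved. Evidence is scant, so she should measure shrinkage and run conventional staining controls.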